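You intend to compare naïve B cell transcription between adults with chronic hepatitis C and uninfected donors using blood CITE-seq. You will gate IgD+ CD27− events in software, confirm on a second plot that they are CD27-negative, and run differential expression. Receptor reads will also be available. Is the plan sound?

Replotting CD27 is customary, but it merely repeats the selection. This gate can hide many memory cells, and disease-related shifts in their share can resemble transcriptional regulation. Labs' findings conflict, and fluorescence sorts seem cleaner, so test yours.

Score heavy-chain mutations and isotypes in each group against memory controls. Keep the gate if all groups are unswitched and nearly unmutated. Try CD20, CD21 and CD24 restrictions only for proven contamination, since they sacrifice cells, have only computational backing and can leave disease bias. If contamination is unequal, quantify it per donor and run sensitivity analyses before interpreting expression.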